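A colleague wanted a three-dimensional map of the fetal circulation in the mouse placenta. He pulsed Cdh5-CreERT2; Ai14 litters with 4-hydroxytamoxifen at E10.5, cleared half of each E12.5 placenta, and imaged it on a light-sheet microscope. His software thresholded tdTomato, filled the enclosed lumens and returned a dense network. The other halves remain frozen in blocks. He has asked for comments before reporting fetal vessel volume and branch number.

The reconstruction probably combines two circulations. With this pulse, tdTomato appears in most fetal endothelium and roughly 70% of hematopoietic progenitors, but it also appears in sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I). Those cells surround maternal blood, so filling every red outline adds maternal spaces to the fetal tree. Layer II (SynT-II) is unlabeled, but a light-sheet scan of this scale is unlikely to resolve so thin a gap. Neighboring channels can therefore merge into false branches.

The essential change is to build the vessel mask from an independent marker. I recommend the following steps.

1. Section the frozen halves and stain for tdTomato with both MCT1, which marks SynT-I, and MCT4, which marks SynT-II. Using MCT4 alone would give the false impression that trophoblast is unlabeled.
2. Stain adjacent sections for Endomucin or CD34 to locate fetal vessels.
3. Examine the barrier by confocal microscopy. Starting from maternal blood, expect red giant cells with large nuclei, red SynT-I, a dark SynT-II band in the reporter channel, and red endothelium.
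4. Stain tissue for clearing with the endothelial antibody, confirm that it penetrates fully, and recompute volume and branching from that channel. If penetration is poor, estimate vessel volume from systematically sampled sections.
5. Restrict the analysis to the labyrinth, since invasive trophoblast around decidual vessels is labeled too.
6. Report endothelial labeling separately, dividing cells positive for both tdTomato and the endothelial marker by all marker-positive cells.

He should not rescue the first result with a correction factor. Evidence for this pattern is limited, and neither the completeness of trophoblast labeling nor the size of the overestimate is known. Comparing the two masks in the same tissue will show how much it matters in his samples.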